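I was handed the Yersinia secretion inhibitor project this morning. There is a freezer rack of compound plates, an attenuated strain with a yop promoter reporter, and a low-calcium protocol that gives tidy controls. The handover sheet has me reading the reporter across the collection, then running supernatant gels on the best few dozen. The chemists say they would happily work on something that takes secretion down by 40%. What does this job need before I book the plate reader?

I should measure secretion itself across the whole collection. The promoter dims through feedback that seems to need roughly a 70% block, so the chemists' 40% compound could look exactly like solvent. Relaxing my cutoff would then just admit noise. That threshold is thinly supported, so I'll titrate a partial inhibitor and compare reporter against gels.

For screening, I'll use YopM–β-lactamase, pellet the cells, and read supernatants with nitrocefin at 490 nm. Allowing for density, inhibition is 1 − (compound − secretion-null)/(vehicle − secretion-null). Anything reproducibly beyond noise goes forward, even with a flat reporter.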